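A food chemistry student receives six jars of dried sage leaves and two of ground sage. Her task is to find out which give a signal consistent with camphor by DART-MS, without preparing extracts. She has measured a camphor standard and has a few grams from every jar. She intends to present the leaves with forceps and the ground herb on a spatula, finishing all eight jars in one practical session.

**Question 1. Which of her samples could contaminate the instrument, and why does it matter?**

All of them could. The gas can lift ground sage off a spatula, and it can also scorch an apparently sound leaf and strip particles from it. Material lodged at the inlet may go on releasing compounds, making a later jar look positive. Taking precautions only with the powder would leave six possible sources of carryover.

**Question 2. How should she introduce the samples instead?**

She should enclose them in filter paper, whose pores let desorbed molecules leave while the herb stays put. Wearing gloves, she makes a cone by folding a 7 cm disc of qualitative cellulose paper (80 g/m²) in half two times. She puts 10 mg of leaf or 20 mg of ground sage at the bottom and clamps the cone closed, using neither staples nor glue.

She separates the source outlet and inlet by 3 cm and secures the filled tip on the stream's central axis. The holder remains outside the gas, and a height stop makes the position reproducible.

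She then acquires for 30 seconds in positive mode with helium flowing at 3 L/min. Her initial gas temperature and grid voltage are 350 °C and 50 V for leaf, and 200 °C and 350 V for powder.

**Question 3. What must she check before trusting the answers?**

The procedure has limited validation, so she confirms it locally. She measures a representative jar in triplicate and varies height and temperature until the target is consistently more than three times the noise. She avoids going above 400 °C or beyond a minute, which could damage the cone and its contents.

An empty mounted cone at each setting shows which ions are background. Following any strong sample, she runs another, examines the interface for particles and looks for heat marks.

Finally, she allows for signal-to-noise falling to as little as about a third of the bare value. Trace amounts or concentrations would require extraction and a chromatographic method.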